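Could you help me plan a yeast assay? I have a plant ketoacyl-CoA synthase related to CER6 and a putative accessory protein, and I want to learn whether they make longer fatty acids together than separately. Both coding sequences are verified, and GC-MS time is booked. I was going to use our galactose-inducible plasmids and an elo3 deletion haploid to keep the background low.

Start instead with both genes on high-copy GPD plasmids in a wild-type diploid, grown on selective glucose at 30°C for 72 hours. Galactose induction can show extra product while masking extra length, and deletion haploids can miss extension even with GPD. Run empty vector and each gene singly, check trace detection with standards, and look for a longer chain exclusive to the pair. Repeat in a second diploid. This starting point is supported for maize and may not be necessary for your species, so compare regimes before trusting any apparent maximum.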